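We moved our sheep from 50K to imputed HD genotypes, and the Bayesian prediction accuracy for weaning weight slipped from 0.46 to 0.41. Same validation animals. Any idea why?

My best bet is that the 50K settings were carried over to HD. With roughly twelve times as many markers, the same inclusion probability lets in twelve times as many effects, and an unchanged effect variance prior can then fit noise. Keep the expected number of fitted SNPs similar, so 1% becomes about 0.08%, or estimate the proportion, and recalculate the prior scale from the genetic variance. Check whether your program defines pi as the included or excluded fraction.

The drop could also be chance. Bootstrap the paired difference over validation animals, resampling by sire family. It takes minutes, so do it first. If the interval comfortably spans zero, you may simply be seeing no benefit from HD, which is common within sheep breeds.

Imputation error comes next, especially if the HD reference is small or misses some of your breeds. Drop markers with imputation r² below about 0.8 or minor allele frequency below 1%, and use dosages. Confirm that training and validation animals share the same reference panel, assembly and allele coding. Masking some real HD animals down to 50K, with those animals removed from the reference, measures the error directly.

Poor mixing is the other candidate, because tightly linked markers keep substituting for each other. Run two chains with different seeds, and lengthen them severalfold if their breeding values correlate below about 0.99.

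The quickest way to separate these is to run GBLUP on the original 50K, the 50K markers extracted from the imputed file, and the full HD set, keeping fixed and maternal effects identical. If all three agree, look at the Bayesian priors or mixing. If only HD drops, suspect the imputed markers. If the extracted 50K drops too, look for allele flips or misordered animal IDs.

Should HD still lose after that, stay with 50K, perhaps adding the strongest HD markers selected using only the training animals.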